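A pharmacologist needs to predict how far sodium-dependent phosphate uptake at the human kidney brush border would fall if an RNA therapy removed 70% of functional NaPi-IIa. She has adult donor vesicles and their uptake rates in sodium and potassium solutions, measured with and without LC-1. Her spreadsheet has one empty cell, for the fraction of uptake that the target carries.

The prediction is 0.70 times that fraction, so start from what each tube measures. After subtracting uptake in potassium, the vehicle rate is V = A + B + R, where A is NaPi-IIa, B is NaPi-IIb/c, and R is non-SLC34 transport.

Despite its published target, LC-1 inhibits all three SLC34 proteins and leaves P = R. Her existing difference, V − P, therefore equals A + B, although the therapy acts only on A.

She needs a third treatment, run alongside the other two with its own potassium blank. A saturating dose of the selective inhibitor BAY-767 leaves S = B + R. It follows that A = V − S and B = S − P, and the predicted percentage fall is 70 × (V − S)/V.

Because B is roughly 20–40% of human uptake, using LC-1 would exaggerate that fall by about 15–30 percentage points. That range rests on few kidneys, so she should measure each donor. The forecast assumes no compensation by other transporters and applies to vesicles, leaving reabsorption in patients unmeasured.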